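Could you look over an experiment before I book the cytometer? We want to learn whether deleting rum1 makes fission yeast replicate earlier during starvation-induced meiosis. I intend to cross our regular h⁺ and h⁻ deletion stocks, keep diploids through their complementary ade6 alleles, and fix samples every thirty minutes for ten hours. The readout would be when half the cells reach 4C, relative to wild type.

Change the parents before booking. Your cross would yield some cells that conjugate, raising the apparent 4C count, and others expressing one mating type, probably lowering it. Either could shift your midpoint.

First, put rum1Δ into mat1-P and mat1-M strains that both carry H1Δ17 to abolish switching. Their mat1 loci should be tagged with natMX and hphMX, respectively. Next, cross them and take fresh colonies resistant to both antibiotics, doing likewise for your control. Finally, since switching's role remains inferred, check that wild type sporulates within 24 hours without mating.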